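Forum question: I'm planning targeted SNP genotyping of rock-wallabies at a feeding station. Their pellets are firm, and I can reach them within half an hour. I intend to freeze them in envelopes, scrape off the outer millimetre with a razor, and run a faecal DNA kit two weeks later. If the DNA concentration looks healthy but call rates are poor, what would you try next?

Best answer: A millimetre is very deep compared with a layer of cells. Whenever you cut that far to obtain something so shallow, most of the harvest is probably the underlying material, and a measure of total yield won't reveal this.

Your wallaby cells sit on compacted vegetation and bacteria, both of which add to the DNA reading. You could take a good concentration as proof of a good sample and waste months redesigning the panel. Freezing followed by shaving is known to lose most loci in koalas. I suspect the same for wallabies, but you'd have to check.

I'd try rinsing new pellets before they ever see the freezer. Put each in a roomy tube with your kit's starting volume of lysis buffer, shake it without letting it crumble, and fish it out. Keep the rinse cold, get it to −20°C quickly, and extract only that, within a month. For several animals, run a scraped pellet alongside two rinsed ones. Compare uncalled loci as a fraction of the panel. If the change helps, the rinses should have fewer gaps and agree with each other.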